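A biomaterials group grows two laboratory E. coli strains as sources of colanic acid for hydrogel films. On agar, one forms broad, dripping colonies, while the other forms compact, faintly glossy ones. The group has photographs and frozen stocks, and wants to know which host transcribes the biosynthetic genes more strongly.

The usual choice is the wetter strain, but wetness also depends on where polymer ends up. Suppose transcription supports a total amount T, of which a fraction f is shed. Free polymer is fT, and anchored polymer is (1 − f)T. Visible slime can mainly follow fT. With f unknown, photographs determine neither T nor transcription, so the compact strain could express far more.

Each quantity therefore needs its own measurement. Obtain T by assaying fucose in whole culture that has been boiled, clarified, digested with nucleases and protease, and dialyzed. Obtain fT likewise from the clear top of an unboiled aliquot spun at 15,000 × g for 30 minutes. Divide to find f.

Anchored polymer can also keep cells suspended. Before collecting RNA, spin a sample at 3,300 × g for 10 minutes, and extract whole culture if it stays cloudy. Rank by *wza* RT-qPCR, normalized to 16S rRNA and then the parent, with *rprA* as a second Rcs readout.

Evidence linking appearance to shedding is limited, so compact colonies do not prove high expression either.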